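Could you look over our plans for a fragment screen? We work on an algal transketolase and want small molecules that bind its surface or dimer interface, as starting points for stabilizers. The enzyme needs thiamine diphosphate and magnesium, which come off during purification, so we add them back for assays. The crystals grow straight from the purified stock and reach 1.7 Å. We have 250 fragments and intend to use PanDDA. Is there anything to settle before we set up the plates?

Yes, put the thiamine diphosphate and magnesium into your crystallization stock as well. Enzymes of this family often have loops that become ordered around the cofactor. Left empty, those loops can differ among crystals that all diffract beautifully. PanDDA reports departures from the average map, so you could spend weeks inspecting events that are only moving protein. Even surface hits are harder to find in such a list.

Check your model near the cofactor site against a holo relative. Gaps, feeble density, high B-factors or simple uncertainty all favor co-crystallization. Use enough magnesium, and choose a free cofactor concentration in the drop, L, that puts L/(L + Kd) above 95%. Twenty times Kd just does it, on top of what the protein takes up. Omit sugar substrates and inhibitors.

Mock-soak the new crystals, and supplement the soak if the cofactor leaks out. I am extrapolating from slim evidence with NAD, so run about 40 solvent blanks and a handful of fragments first. If the same loops keep being flagged, finish building the reference model, and revisit the protein state if that fails.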